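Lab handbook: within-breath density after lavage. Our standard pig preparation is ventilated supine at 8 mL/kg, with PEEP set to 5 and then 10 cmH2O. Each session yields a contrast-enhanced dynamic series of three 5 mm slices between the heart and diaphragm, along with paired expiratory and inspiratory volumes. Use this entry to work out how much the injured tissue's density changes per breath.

Expect simple subtraction to understate the fall by roughly 5–15 HU. Despite basal collapse, local density rises about 3 HU/mm towards the hila, so each inspiration delivers denser lung to the plane.

1. Select simultaneous slices recorded during ventilation, because holding the breath recruits extra lung.
2. Outline the lung without large vessels or bronchi every time, because small fragments distort the average.
3. Regress inspiratory density on position to find g, positive when cranial slices are denser. Other groups' findings are mixed, so confirm the sign yourself.
4. Deformably register expiration to inspiration, review the overlay and measure mean caudal travel, d. Repeat by PEEP and ventral-to-dorsal third, because lavaged lung moves most in the middle.
5. Subtract g × d from the inspiration-minus-expiration change to remove the incoming tissue's contribution. For example, −70 − (3 × 3) gives −79 HU.
6. Compare tracked and fixed-plane changes in the volumes, because the adjustment has no direct validation.

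If scans are missing, describe the fall as a fixed-plane value that is probably conservative.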